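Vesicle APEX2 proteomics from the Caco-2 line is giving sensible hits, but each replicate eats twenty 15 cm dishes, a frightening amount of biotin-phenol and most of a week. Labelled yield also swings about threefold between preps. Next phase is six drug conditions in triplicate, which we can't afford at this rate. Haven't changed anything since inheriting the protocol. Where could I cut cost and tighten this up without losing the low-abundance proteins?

I'd move the labelling to concentrated vesicles, if you currently label in dishes. Vesicles in medium can label poorly, possibly because they're so dilute, so you may be wasting most of your material. Clear the medium, concentrate tenfold, polymer-precipitate and label the intact pellet. Using 0.5 mL instead of hundreds slashes biotin-phenol use and standardises timing. However, it reports vesicle contents rather than neighbours during biogenesis, so check that your hits survive.

- Split one harvest to compare five and ten dishes' worth using DIA mass spectrometry, judging by your weakest hits.
- Collect two harvests per dish, fixing passage range and days after confluence, since Caco-2 differentiation could explain the swings.
- Replace ultracentrifugation with ultrafiltration and precipitation to save time. Size exclusion is cleaner, but reconcentrate and check by blot that the suspension labels.
- Use fresh peroxide (1 mM, 60 seconds), and remove free biotin-phenol before capture.

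Then run three batches, each containing all six conditions, vehicle and a no-peroxide control. If material remains limiting, screen by blot and profile the best drugs.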